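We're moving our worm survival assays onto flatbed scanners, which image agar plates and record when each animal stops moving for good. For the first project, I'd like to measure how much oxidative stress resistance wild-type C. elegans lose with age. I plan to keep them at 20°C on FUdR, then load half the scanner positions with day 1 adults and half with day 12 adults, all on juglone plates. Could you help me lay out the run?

Divide those positions among five ages. In N2 worms kept this way, survival on acute juglone plates rises until about day 3 and then falls, and day 1 adults die sooner than day 12 adults. However precisely the scanner times each death, your two groups would suggest that aging improves resistance.

1. Stagger synchronized cohorts at 20°C so that they reach adult days 1, 3, 5, 8 and 12 on the same morning. This matters most, because it lets you see the top of the curve. Use 25 µM FUdR from adulthood to prevent internal hatching.

2. Prepare at least three biological replicates of 20 worms per age for each assay, and spread the ages across scanners.

3. Load the worms onto fresh 240 µM juglone plates and extract survival at hourly intervals.

4. In parallel, score siblings daily on 2 mM paraquat with 25 µM FUdR, and hourly for 8 hours at 37°C. These show whether a ranking is peculiar to juglone. Expect paraquat resistance to peak near day 3 without the unusual day 1 sensitivity, and day 1 to be a valid baseline for heat.

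5. Repeat days 1 and 2 without FUdR for juglone and heat. The juglone rise occurs either way, but FUdR can improve heat survival. Report the conditions separately if it changes the ranking.

6. Analyze the hourly data by repeated measures ANOVA and paraquat by log-rank test, then compare the order of ages across stressors.

Results differ between labs, so use this first run to locate your own peak before cutting down to two groups. Expect juglone survival to be best near day 3, and report the loss from that best age to day 12.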